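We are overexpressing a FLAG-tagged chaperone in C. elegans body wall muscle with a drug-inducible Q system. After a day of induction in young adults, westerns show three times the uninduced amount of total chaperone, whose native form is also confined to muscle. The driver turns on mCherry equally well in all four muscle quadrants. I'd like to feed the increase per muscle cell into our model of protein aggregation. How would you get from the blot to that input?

Stain the worms for the chaperone and count the muscle cells that accumulate it before you convert anything. That fraction can change your answer severalfold. The mCherry maps driver activity, but your chaperone has its own translation and turnover and might accumulate in only some of those cells. Even perfectly repeatable westerns would miss this.

1. Fix induced and uninduced adults at the age, drug dose and time used for the blots. Stain for FLAG, and use a second antibody against a muscle protein to confirm that antibodies got in.
2. Locate muscle cells using DAPI and the muscle marker, without consulting the FLAG channel. Record FLAG intensity in each, with background removed and the brightest cells below saturation.
3. Plot the intensities. If all cells have risen together, use threefold and skip the correction. If only some have, draw a threshold from the uninduced worms and find the fraction above it, f, for each animal.
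4. Compute the responders' mean ratio as R = [B − (1 − f)r]/f. Here B is 3, and r is the other cells' level relative to baseline. With r = 1, an f of 0.2 would give R = 11, while the median cell would have gained nothing.
5. Review the assumptions. Cells should be similar in size and starting level. Missed weak induction inflates R, and any chaperone signal from unresponsive tissue deflates it.
6. Bootstrap across independent worm cultures and repeat with stricter and looser thresholds. Check R against images stained for total chaperone, since FLAG does not show the native baseline.
7. Run the aggregation model at R and at r, then average the outputs with weights f and 1 − f.

Should staining prove unworkable, call threefold a tissue average and show predictions over plausible values of f. How often transgenes behave this way is unknown, and yours may well turn out uniform.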